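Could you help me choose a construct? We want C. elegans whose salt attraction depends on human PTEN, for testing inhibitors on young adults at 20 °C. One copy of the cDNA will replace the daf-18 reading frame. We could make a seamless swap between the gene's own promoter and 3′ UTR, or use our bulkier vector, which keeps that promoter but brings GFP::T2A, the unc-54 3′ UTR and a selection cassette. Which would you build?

The seamless swap assumes that a gene's control sequences will serve a foreign coding sequence as well as they served the original. But protein output depends on the whole transcript, so a replacement can be correctly placed and transcribed without doing its job.

Human PTEN between the daf-18 promoter and 3′ UTR is such a case. Full-length mRNA appears, yet the animals avoid salt like deletion mutants, possibly because they make too little protein. You would have no attraction to inhibit, and might decide that one copy of PTEN cannot work in worms. In the bulkier layout it can.

So build that one: native promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, and then the loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Keep everything, cassette included, since nobody knows which part makes the difference. Before adding any compound, assay the strain beside wild type and a matched null on the same day. Rescue may be partial, so confirm that its distance from the null comfortably exceeds the variation between plates.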